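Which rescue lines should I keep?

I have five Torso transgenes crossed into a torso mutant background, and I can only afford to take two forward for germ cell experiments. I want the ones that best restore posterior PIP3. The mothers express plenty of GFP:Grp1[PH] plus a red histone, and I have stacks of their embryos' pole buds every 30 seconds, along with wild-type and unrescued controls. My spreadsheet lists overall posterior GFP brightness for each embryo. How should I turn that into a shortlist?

Replace that brightness column before ranking anything. When abundant, this sensor can remain concentrated at the poles without Torso and even cover more territory, so a dead transgene could top your list. Binding to other lipids when PIP3 runs low is one untested explanation.

Return to the stacks and segment each bud and nucleus in 3D. Erode the bud and remove the nucleus to get cytoplasm. Subtract the eroded bud from a dilated one to get the rim, keeping pixels above 105% of mean perinuclear cytoplasm. Divide mean raw rim intensity by mean raw cytoplasmic intensity, then average the buds within each embryo and frame.

Line up the curves on cycle 10 metaphase and plot the preceding 300 seconds. Rank at metaphase, since even unrescued embryos can resemble wild type a couple of minutes earlier. Compare each line with the unrescued control by Mann–Whitney test, counting embryos, and favor those that return toward wild type.

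Support for this timing is limited, so first confirm that your two controls separate and that the shortlist survives changes to the 105% cutoff.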